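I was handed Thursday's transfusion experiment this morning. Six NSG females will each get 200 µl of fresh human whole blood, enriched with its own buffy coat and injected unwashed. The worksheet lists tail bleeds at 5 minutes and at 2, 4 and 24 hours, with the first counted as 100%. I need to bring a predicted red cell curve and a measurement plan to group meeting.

My instinct is to draw a dip and a partial recovery, but when would that dip happen? Sequestration starts before our first bleed. With this preparation, my 100% will sit in the trough, so I should draw a line that climbs above 100% over 2–4 hours and ends near zero the next day. I won't promise a peak height. The evidence comes from one laboratory, and the return of trapped cells is an inference.

I also need a denominator that comes before the loss. I'll add about 20 µl of washed fluorescent mouse red cells per dose, confirm that those red cells really fluoresce, and run some of the mixture before injecting. Recovery will be the human-to-tracer ratio in each bleed divided by that ratio in the syringe. I'll show it next to the raw and normalized frequencies.

A pilot with closely spaced bleeds starting at 1 minute should locate our trough. If human cells then rise while the tracer holds steady, I'll suspect returning cells before I blame my sampling.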